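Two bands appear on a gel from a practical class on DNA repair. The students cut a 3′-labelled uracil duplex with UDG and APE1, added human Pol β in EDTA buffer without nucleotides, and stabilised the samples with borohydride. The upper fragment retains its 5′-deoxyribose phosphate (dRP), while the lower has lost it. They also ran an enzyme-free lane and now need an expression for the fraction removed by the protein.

Omitting metal and nucleotide hides activity when an enzyme must first fill the gap, as *Bacillus subtilis* LigD must. Here the protein is Pol β, which acts directly on gapped DNA, so the ordinary calculation holds.

Each fragment carries one label, making intensity proportional to molecule number. With lower band L and upper band U, the fraction lacking dRP is f = L/(L + U). The blank gives spontaneous loss f₀, leaving 1 − f₀ available to the enzyme. The corrected fraction removed is therefore (f − f₀)/(1 − f₀).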